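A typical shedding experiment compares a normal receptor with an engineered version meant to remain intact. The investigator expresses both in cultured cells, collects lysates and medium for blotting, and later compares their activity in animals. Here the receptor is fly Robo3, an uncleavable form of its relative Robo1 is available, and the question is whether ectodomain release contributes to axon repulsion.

The bands arise because each cut converts one full-length molecule into a released ectodomain and a membrane-bound fragment. With a cytoplasmic tag, fragment signal F and full-length signal L therefore give the cleaved fraction, F/(F + L). Repulsion, however, also depends on how much receptor is at the surface and whether it binds Slit. A mutant isolates shedding only if cleavage falls while those properties survive.

Borrowing Robo1's Frazzled FNIII swap fails on both counts. In cultured cells, Robo3 cleavage persists unchanged, while binding to RPTP69d, which elevates surface Robo3, becomes undetectable. Why cutting persists is unknown, and other swap boundaries might behave differently.

It follows that you must locate the cut directly, for example by identifying the fragment's new terminus, and alter as little as possible around it. Require lower F/(F + L) and less released ectodomain at comparable expression. Then require Slit and RPTP69d co-immunoprecipitation, and a wild-type rise in surface/total receptor upon adding RPTP69d. Take only passing candidates into flies, and verify cleavage there. If none passes, phenotypes cannot be assigned to shedding alone.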